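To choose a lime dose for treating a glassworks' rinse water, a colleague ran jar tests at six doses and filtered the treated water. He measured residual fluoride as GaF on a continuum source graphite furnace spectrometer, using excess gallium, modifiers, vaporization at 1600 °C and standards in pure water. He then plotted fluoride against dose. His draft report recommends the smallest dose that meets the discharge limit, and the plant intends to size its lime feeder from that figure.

The dose should not be approved until the filtrates have been remeasured with cooler vaporization. Lime adds dissolved calcium, which probably atomizes at 1600 °C and diverts fluorine into CaF. A calcium load that does no harm at 1300 °C can then make readings roughly a fifth too low. Against pure standards, that loss looks like successful treatment, so the feeder could be undersized. Any phosphate would add an upward error that also worsens with heating.

He should record the response of a standard and a filtrate from 1000 to 1600 °C and select a temperature a little above the maximum, normally 1300 °C. Little is known about heavier calcium loads, so he must compare fluoride recovery with and without the highest calcium level he injects.

He should then dilute each filtrate to about 0.1 mg/L fluoride, prepare a matching portion with 0.1 mg/L added, and use integrated absorbances in c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). After correcting for dilution, he can redraw the dose curve and confirm the deciding samples with a fluoride electrode.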